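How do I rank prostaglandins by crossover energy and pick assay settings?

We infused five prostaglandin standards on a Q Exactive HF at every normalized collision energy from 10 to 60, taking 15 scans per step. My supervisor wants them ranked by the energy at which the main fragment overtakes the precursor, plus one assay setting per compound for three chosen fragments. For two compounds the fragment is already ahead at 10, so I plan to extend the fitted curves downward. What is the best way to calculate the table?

Those two crossovers should be entered as unresolved. On the HF, mediator intensities are often nearly constant below a normalized collision energy of about 18. A smooth function continued through that region invents a trend, and including the flat points in the fit can also distort your other crossovers and assay settings.

First, extract every ion within 5 ppm and convert it to a share of its scan's summed signal.

Next, find where each compound starts responding. Compare the replicates at 10, 18 and 20. If the first two are indistinguishable, treat everything between them as one energy. If 20 is also the same, follow the series upward to the edge. If 10 and 18 differ, inspect the intervening steps and keep those that show change. Do this for all five, since 18 is a rule of thumb from one instrument. Your unit steps are ample. In any repeat, keep one plateau point and concentrate on the settings just beyond it.

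Drop the points below each edge and fit the ions individually with

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

where E is the setting and s, δ, μ and σ control scale, shift, position and width. You need at least five distinct energies. Constrain σ and E+δ to exceed zero, run bounded Levenberg-Marquardt from a grid of initial guesses, and choose the lowest Akaike information criterion.

Then plot residuals against E. With data this dense, expect them to be under 0.1 and often under about 0.03. Look for systematic drift at either extreme.

Finally, solve for equal fragment and precursor intensity, accepting only solutions above the edge. Rank those compounds, and list separately, in no order, any whose fragment already leads on the plateau. For each assay setting, multiply the three fragment curves and take the energy between the edge and 60 where the product is largest.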